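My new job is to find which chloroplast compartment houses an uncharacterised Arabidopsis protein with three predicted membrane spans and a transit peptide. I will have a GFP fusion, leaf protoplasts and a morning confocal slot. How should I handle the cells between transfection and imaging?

I would be equating where a protein sits with where it belongs. That fails whenever transport stops early, however good the address. I remember an NADPH sensor that carries a mitochondrial signal yet, inexplicably, fails to accumulate in mitochondria until its linker is shortened. My protein might pause in the stroma, and I would call that home.

For thylakoid proteins, lighting can decide this. SCY1 gets beyond the stroma in illuminated protoplasts but stalls in dark ones, probably for lack of proton motive force. One example is no rule, so I will split my cells between light and darkness for 12 hours at 22 °C, using reverse-cycle donors whose day falls overnight. I will include stromal and inner envelope markers. If light shifts my fusion onto chlorophyll while the stromal marker stays apart, I will assign it to thylakoids.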